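On worm degron plates with about 4 mM auxin, the bacterial lawn grows more poorly with natural auxin (IAA) or naphthaleneacetic acid (NAA) from ethanol stocks than with NAA's water-dissolved potassium salt (K-NAA). Swapping IAA for NAA therefore does not fully restore the lawn. The difference is noticeable, though its size is uncertain, and underfeeding could be mistaken for a depletion effect. When food matters, your best starting bet is 1 mM K-NAA.

The likely reason is the ethanol, the free-acid form or both. This isn't a like-for-like comparison, because solvent and form change together, and product purity could also contribute.

Prepare 250 mM K-NAA in water, store it at 4°C, and add it to agar cooled to about 50°C. Use 4 mL per liter for 1 mM or 16 mL for 4 mM, with plain plates as controls.

For IAA or NAA, match the control's ethanol to each dose. Final ethanol percentage equals stock ethanol percentage times final auxin concentration divided by stock auxin concentration. A 250 mM stock in 95% ethanol gives 0.38% at 1 mM and 1.52% at 4 mM, six times the customary 0.25% control.

At 1 mM, expect all three forms to nearly eliminate a tagged reporter within an hour. Measure your target at 0, 30, 60 and 120 minutes, dividing background-subtracted fluorescence in the relevant cells by the untreated mean. Also compare untreated animals with and without the auxin receptor. Depending on the target, loss from the receptor alone ranges from undetectable to nearly half, or up to about 70% with the mIAA7 degron.

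K-NAA and IAA can give different phenotypes for unknown reasons, and neither is consistently better. At 4 mM, depleting the same protein can arrest most larvae on IAA and none on K-NAA.

For each new target, pilot both on the phenotype itself, with solvent and untagged controls, especially before trusting weak or negative results. If you need high-dose IAA in a food-sensitive assay, compare identically seeded plain, ethanol-only and auxin plates, and first try supplying equal amounts of concentrated bacteria if lawns differ.

The lawn difference holds for E. coli OP50 at high doses, so check before relying on it with other bacteria or lower doses. The depletion timing holds for C. elegans larval uterine and vulval cells with the eft-3>TIR1::mRuby receptor transgene. Arrest can be absent on K-NAA for NHR-25 and later for DAF-15, whereas NHR-23 depletion arrests larvae on either auxin. IAA remains appropriate when it reveals your phenotype better and food is equal.

By default, start food-sensitive work with 1 mM K-NAA, confirm the phenotype against IAA in your pilot, and raise the dose only if depletion is inadequate.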